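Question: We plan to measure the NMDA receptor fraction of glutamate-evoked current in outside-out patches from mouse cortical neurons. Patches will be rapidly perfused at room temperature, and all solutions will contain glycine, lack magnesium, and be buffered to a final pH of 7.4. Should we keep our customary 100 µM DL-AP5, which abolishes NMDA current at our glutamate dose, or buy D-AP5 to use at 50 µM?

Model answer: The racemate's lower potency is the obvious objection, but the stated dose gives full block.

A subtler issue is that everything the drug changes will be labelled NMDA current. That label fails if a second conductance is both active and sensitive to the drug. Around pH 7.0, the acid-sensing channel ASIC1a meets both conditions, because protons partly activate it and L-AP5 enhances the response. The NMDA fraction could then be underestimated.

This interference needs mild acidity, however, and is negligible at a steady pH 7.4. A rapidly perfused patch stays at the pH of its solutions, so the usual subtraction holds. Keep the 100 µM DL-AP5, record responses before and during its application, and divide the current removed by the original total.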